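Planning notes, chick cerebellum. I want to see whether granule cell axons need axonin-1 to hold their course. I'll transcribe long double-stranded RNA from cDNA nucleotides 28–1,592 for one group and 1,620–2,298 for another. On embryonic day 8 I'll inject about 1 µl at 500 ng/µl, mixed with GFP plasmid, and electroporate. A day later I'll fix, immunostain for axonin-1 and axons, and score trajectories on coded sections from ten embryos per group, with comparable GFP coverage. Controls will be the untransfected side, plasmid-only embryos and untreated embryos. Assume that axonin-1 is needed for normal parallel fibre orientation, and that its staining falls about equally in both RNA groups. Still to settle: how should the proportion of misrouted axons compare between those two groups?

My two RNAs are about 1,565 and 680 base pairs long and don't overlap. At equal mass I inject roughly 2.3 times as many copies of the shorter one, but dicing should yield about the same amount of small RNA from each. The equal fall in staining confirms that length hasn't mattered much.

Could either also silence a related adhesion molecule, such as another contactin? Efficient cross-silencing needs nearly perfect matches of about 20 nucleotides. Relatives sharing roughly half their amino acids offer few such stretches, and each would be a tiny part of a diverse pool. To separate my groups, one RNA would have to substantially deplete a second guidance molecule, which seems unlikely. A sequence search is an easy check.

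What else could the materials do? Long RNA and transcription leftovers can provoke innate responses, but both groups receive the same mass prepared in the same way, and a difference large enough to misroute axons is improbable. The needle, injected fluid, pulses and GFP could disturb the tissue, but they are shared and covered by the plasmid-only embryos. Fixation and sectioning affect both groups alike, and the separate axon stain keeps fibres visible after they lose axonin-1.

I therefore expect about the same proportion of misrouted axons in the two RNA groups, with both above the untransfected side and the control embryos. Untransfected neighbours will dilute both values similarly. Agreement between two non-overlapping RNAs would be good evidence that the defect comes from losing axonin-1.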